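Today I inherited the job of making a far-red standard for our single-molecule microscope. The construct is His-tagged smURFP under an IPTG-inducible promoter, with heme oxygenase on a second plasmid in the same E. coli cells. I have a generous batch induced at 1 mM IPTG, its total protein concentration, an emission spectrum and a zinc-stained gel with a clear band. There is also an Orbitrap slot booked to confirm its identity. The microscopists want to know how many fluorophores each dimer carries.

I cannot get that number from the emission or the gel, since both would look convincing with most chains empty. Nor can I quote one per dimer. Both sites can be filled, and how many are filled depends on expression level, probably because fast synthesis outruns the biliverdin supply. With induction this strong, I should be ready for mostly empty chains.

Under an arabinose promoter, tenfold less inducer can take loading from around a fifth to a large majority. The evidence is narrow and IPTG systems respond differently, so I need my own titration.

1. I will grow cultures at 1 mM and 0.1 mM IPTG, keep everything else equal and purify both. If expression barely falls, I will go lower.
2. I will run each intact on the Orbitrap with denaturing LC. Covalently attached biliverdin stays on, placing holo chains about 583 Da above apo chains.
3. I will sum the scans covering both forms, since a narrow window could favor one, and deconvolute.
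4. I will calculate f = holo/(apo + holo), assuming they ionize similarly. The average per dimer is 2f, and any f above 0.5 means some dimers hold two.
5. I will choose a batch by occupancy as well as yield. For a standard, occupancy matters more.
6. I will shake the better-loaded protein at 40 µM with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C. I cannot assume this would saturate a poorly loaded batch.
7. I will remove serum and free pigment on nickel resin and measure again. The apo peak should shrink, and chromophore absorbance per unit of total protein should rise.

The microscopists will get the measured 2f for the batch they actually use.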